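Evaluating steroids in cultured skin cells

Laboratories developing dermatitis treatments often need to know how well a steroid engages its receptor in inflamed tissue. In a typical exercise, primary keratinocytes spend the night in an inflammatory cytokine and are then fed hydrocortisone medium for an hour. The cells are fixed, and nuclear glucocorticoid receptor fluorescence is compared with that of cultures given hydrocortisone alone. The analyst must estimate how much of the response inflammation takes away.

The fluorescence arises from two successive incubations. The first conditions the cells, and the second sets the environment in which receptor enters the nucleus. Feeding with hydrocortisone medium ends cytokine exposure unless cytokine is deliberately included, and inhibition that needed hours to develop may be undetectable by fixation.

IL-1β in lung epithelium illustrates the scale. Expect nuclear receptor to fall by a little under a third when exposure spans both incubations, and hardly at all when it covers only one. Borrowing the larger figure for a washout protocol therefore predicts a loss that may never appear.

Begin by listing the contents of both media, and borrow estimates only from a matching schedule. To represent active dermatitis, supply cytokine overnight and again with hydrocortisone. Alongside this, run each single exposure and steroid alone, with identical feeds, plus vehicle and cytokine-only controls. Divide each nuclear intensity by the steroid-only value and multiply by 100.

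This pattern is known from one lung line. Keratinocytes or other cytokines may show lasting inhibition, which the overnight-only cultures would reveal.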